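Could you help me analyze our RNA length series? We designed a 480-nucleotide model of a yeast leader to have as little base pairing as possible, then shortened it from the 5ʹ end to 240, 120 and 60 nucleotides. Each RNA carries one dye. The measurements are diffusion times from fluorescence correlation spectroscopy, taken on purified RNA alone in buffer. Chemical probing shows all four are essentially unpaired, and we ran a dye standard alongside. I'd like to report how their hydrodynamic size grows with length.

A hasty report would give diffusion times as though they were sizes, although they also depend on your focal volume. Once you calibrate that, the ordinary analysis is right.

For each RNA, multiply the standard's known diffusion coefficient by the standard's diffusion time divided by the RNA's. Convert this coefficient, D, to a hydrodynamic radius using R = kT/(6πηD), where k is Boltzmann's constant, T is absolute temperature and η is buffer viscosity. Then fit log radius against log length, and report the slope with its uncertainty.

Series built like yours can mislead when the readout is translation in yeast. Minimizing pairing can enrich cytosine-rich motifs that repress initiation, and their growing number exaggerates the penalty for length. Shortening from the cap end may disturb ribosome recruitment too. For that purpose, you would exclude the motifs and preserve approximately the first 45 nucleotides.

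Your samples contain only RNA and buffer, so there is no initiation to repress or recruitment to disturb. Use all four as they are, and state the composition, salt and temperature to which your fit applies.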